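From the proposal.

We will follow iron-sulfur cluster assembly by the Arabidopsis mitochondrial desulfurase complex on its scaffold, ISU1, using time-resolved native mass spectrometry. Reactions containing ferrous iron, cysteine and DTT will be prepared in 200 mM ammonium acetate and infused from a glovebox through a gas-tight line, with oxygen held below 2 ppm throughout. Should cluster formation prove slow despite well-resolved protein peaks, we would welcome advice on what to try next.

Review.

Oxygen damage is the obvious suspect, but your glovebox and sealed line make it unlikely. I would look instead at the one component that is both highly concentrated and taken for granted. A molecule that barely binds can still occupy much of an enzyme when there is enough of it. Phosphate buffer does this to the antibiotic-degrading enzyme KPC-2, competing with substrate and lowering its apparent efficiency while the data continue to look excellent.

In your reaction that component is acetate, and well-resolved peaks say nothing about catalysis. If it inhibits, you could discard good preparations or decide that the plant machinery is inherently sluggish.

Ammonium acetate is known to inhibit assembly by bacterial IscS and IscU, although the mechanism is unproven and I can only suspect the same of your proteins. Make 200 mM ammonium formate, pH 8.0, your first alternative, ahead of adding enzyme, which in the bacterial system builds up obscuring sulfur adducts. Even formate is partly inhibitory there, so measure initial slopes anaerobically at 456 nm in formate, in acetate and in 50 mM Tris, 150 mM NaCl, all at pH 8.0. If acetate is responsible, assembly should be faster in Tris. Adopt formate if it restores useful activity, and check the mass spectrometry kinetics against its optical trace before interpreting them.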